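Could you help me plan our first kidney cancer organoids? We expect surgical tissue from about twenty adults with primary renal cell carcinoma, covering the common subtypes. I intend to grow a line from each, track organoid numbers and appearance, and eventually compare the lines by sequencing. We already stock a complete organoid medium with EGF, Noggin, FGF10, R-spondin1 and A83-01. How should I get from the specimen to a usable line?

Your specimens will carry normal kidney cells along with the cancer, and your stock medium risks favouring them. Normal kidney organoids grow less well if either R-spondin1 or A83-01 is withheld, whereas clear cell, papillary and chromophobe organoids form without both, possibly because they no longer rely on the same niche signals. Leave those two out from the very first plating. Do keep EGF, since nearly all the tumours need it.

1. Ask the pathologist for a tumour-rich region, and save part for DNA. Confirm a marker in that piece, such as a VHL mutation or 3p loss for a clear cell case.
2. Supplement Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF and 10 µM SB202190. These are customary starting concentrations. You can drop Noggin and FGF10 too, but retain SB202190, because some clear cell lines turn hollow and cystic without it.
3. Digest the tissue with 10 µM Y-27632 present, and keep that in the medium until day 7.
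4. Plate 20,000 cells in each 40 µL dome, using more than 75% Matrigel.
5. Passage at 1:2 to 1:3 every two to three weeks. Plan on lines from roughly three quarters of your donors. They will largely preserve their tumours' mutations and copy number changes.
6. At the second or third passage, measure the marker in both the culture and the saved tissue. This matters because it has not been established that the leaner medium prevents normal overgrowth in a mixed culture. Matching levels show that the tumour has been retained, though they do not prove purity, as the tissue itself includes non-tumour cells.

If the marker has declined, suspect normal overgrowth, and as a first attempt restart from purer tissue or pick and genotype single organoids. If it has held, take that line forward into your sequencing comparison.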